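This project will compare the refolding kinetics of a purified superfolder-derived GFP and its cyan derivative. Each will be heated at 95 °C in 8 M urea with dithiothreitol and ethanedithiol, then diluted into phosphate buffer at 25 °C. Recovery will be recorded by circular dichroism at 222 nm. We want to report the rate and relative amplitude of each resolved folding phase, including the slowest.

The interpretation depends on what the signal reports. When a superfolder-derived GFP and its colour variants are refolded from hot urea with thiols and followed by fluorescence, about 10–20% of the recovery comes in a slow phase that is probably chromophore maturation. Our signal, however, is far-ultraviolet circular dichroism. It reports secondary structure whether or not the chromophore can fluoresce, so we will use the standard folding analysis.

We will subtract the matched buffer baseline and fit each trace to θ(t) = θ∞ + Σ Ai exp(−ki t). Here θ∞ is the final ellipticity, and Ai and ki are the amplitude and rate of each phase. Rates will be left free, and we will retain the fewest terms that leave no systematic pattern in the residuals.

Each amplitude will be expressed as a share of the total resolved change, with any change during mixing listed separately. The two proteins will be compared across independent refolding runs. All resolved phases, including the slowest, will be reported as folding.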